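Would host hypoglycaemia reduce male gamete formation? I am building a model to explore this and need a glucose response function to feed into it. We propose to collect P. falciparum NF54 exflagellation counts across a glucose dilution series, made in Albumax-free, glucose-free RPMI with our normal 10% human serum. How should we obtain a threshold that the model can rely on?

**Best answer:** Collect the counts at 0.1% human serum, in washes as well as activation medium. Your 10% brings roughly 500 µM glucose, saturating a response that is half-maximal near 100 µM, so the model would wrongly treat glucose as dispensable. Zero serum makes counts erratic even in abundant glucose. My bet is that the cells miss some other serum ingredient, though protein could just be protecting them during handling. At 0.1%, exflagellation runs from absent without added glucose to full with plenty. Fit your threshold to that series, allowing an estimated 5 µM background.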